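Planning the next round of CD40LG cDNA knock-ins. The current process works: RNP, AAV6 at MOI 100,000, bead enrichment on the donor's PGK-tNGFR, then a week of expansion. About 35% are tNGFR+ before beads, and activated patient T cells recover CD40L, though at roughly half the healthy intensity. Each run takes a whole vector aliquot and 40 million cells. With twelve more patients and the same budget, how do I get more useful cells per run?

I'd keep the donor and first try using less AAV in a smaller volume, since an MOI of 100,000 may be past the editing plateau and costing you growth. On healthy donor cells, compare 10,000, 25,000, 50,000 and 100,000, with about a million cells each. Add virus within 15 minutes of electroporation, hold at around 5 to 10 million cells per mL in serum-free medium for two to four hours, then dilute. If 25,000 performs as well, one aliquot covers four runs. Also try adding virus in serum-free medium two hours before electroporation, restoring serum about four hours after the virus goes in, which may let you go below 10,000.

Score each condition by the final number of live cells that induce CD40L per cell put in, confirming on patient cells because healthy cells make their own. For the healthy donor screen, use targeted integration by ddPCR. PGK-tNGFR also expresses from unintegrated vector, so an early 35% can flatter high doses.

Next, count tNGFR-positive cells before the beads, in the eluate and in the flow-through. If you're losing more than about a third, adjust the bead dose or pass the flow-through over a second column. Then try extending expansion to 10 to 14 days in IL-7 and IL-15, ideally in a gas-permeable vessel. One or two more doublings could let you start with half the cells, provided CD40L induction and memory phenotype hold.

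If integration is still limiting, test AZD7648 at about 0.5 to 1 µM for the first 24 hours. It often raises HDR substantially, but can cause large deletions and chromosome arm loss, so it needs extra genomic checks, particularly for cells intended for infusion.

Half the healthy intensity is not unusual for a cDNA knock-in and may be enough. Test CD40 binding or B-cell class switching before chasing it. Only if function falls short would I pay for a redesign of the splicing and 3′ UTR elements, keeping CD40L under its own promoter. At that point, also compare a donor without the PGK cassette, since a neighbouring promoter may dampen the native one at some loci.

Confirm the winning conditions alongside your current process on one patient, and freeze spare starting cells from everyone.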